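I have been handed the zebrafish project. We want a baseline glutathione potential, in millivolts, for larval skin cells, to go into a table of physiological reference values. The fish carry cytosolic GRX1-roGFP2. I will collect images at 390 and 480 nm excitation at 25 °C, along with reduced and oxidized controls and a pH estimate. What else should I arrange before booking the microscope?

A reference value inherits any error in the sensor's midpoint, so I need purified protein too. In DTT buffer, GRX1-roGFP2 titrates about 10 mV below free roGFP2. If that carries into fish cells, borrowing −280 mV would leave my entry about 10 mV too oxidizing. It could also be a titration bias, so I can't promise that my own value will be more accurate.

I'll equilibrate our exact fusion beside free roGFP2 for 2–3 hours in degassed DTT redox buffers (standard potential −323 mV, pH 7.0). Each protein's 390/480 ratio R and endpoints give OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], with k the oxidized/reduced intensity at 480 nm. Fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)] gives the midpoint. I'll repair the assay if that depends on starting state, time or buffer strength.

For larvae, I'll confirm that the endpoint treatments reach plateaus, reuse those equations and subtract 59.16 × (pH − 7) mV. The table will carry potentials based on our fusion's midpoint, with that midpoint and the pH alongside.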